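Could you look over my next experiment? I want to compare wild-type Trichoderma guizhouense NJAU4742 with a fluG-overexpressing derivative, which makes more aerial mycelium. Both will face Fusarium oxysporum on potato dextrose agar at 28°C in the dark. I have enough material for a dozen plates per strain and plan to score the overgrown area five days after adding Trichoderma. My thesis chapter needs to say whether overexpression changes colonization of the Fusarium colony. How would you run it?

Harvest the whole Fusarium colony after photographing it, and count the Trichoderma DNA copies in it by absolute qPCR. Your overexpressing strain can colonize more heavily than another while appearing to cover the same area, so area alone could lead you to report no effect wrongly. The evidence is thin, but it comes from this strain under these conditions. Photographs miss thickness, and they also miss Trichoderma entering an F. oxysporum colony along the agar.

1. Validate the assay first. Confirm that the primers amplify both Trichoderma strains but not Fusarium, and prepare a standard curve of known copy numbers.
2. Divide your plates among the day-five harvest, a possible earlier harvest and sections, since sampling destroys them. Allow about four per strain for the main comparison.
3. Five days after adding Trichoderma, photograph the plates and note sporulation. Measure coverage by image analysis, which might detect differences too small to see by eye.
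4. Collect each entire Fusarium colony, including the overlying Trichoderma, and extract DNA the same way from every sample.
5. Read the copies from the standard curve, then correct for dilution and extract volume to obtain copies per colony.
6. If extra DNA coincides with sporulation, repeat with an earlier harvest before attributing it to hyphae. More aerial growth can put more Trichoderma there, but spores may contribute, and dead cells also contain DNA.
7. To see where the growth lies, use transformed strains carrying different fluorescent proteins, such as mCherry in one fungus and EGFP in the other. Examine vertical sections of the contact zone at days 3 and 5. These are qualitative, and whether buried growth explains strain differences is not established.

Put both measures in your chapter. A clear, replicated coverage difference shows different overgrowth even without a clear qPCR difference. If coverage matches but copies are consistently higher with overexpression, conclude that colonization is heavier as measured by DNA.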